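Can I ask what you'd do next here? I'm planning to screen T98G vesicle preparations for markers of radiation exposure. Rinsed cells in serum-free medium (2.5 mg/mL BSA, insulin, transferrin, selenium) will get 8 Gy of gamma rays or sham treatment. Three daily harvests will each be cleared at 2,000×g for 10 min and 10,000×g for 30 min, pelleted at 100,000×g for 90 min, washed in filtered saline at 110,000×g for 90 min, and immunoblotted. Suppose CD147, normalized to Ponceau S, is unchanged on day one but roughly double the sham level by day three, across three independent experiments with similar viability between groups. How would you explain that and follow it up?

The likeliest explanation is that irradiated cells gradually release small-vesicle material richer in CD147, making it a reasonable candidate marker of exposure. I would next establish where the increase arises and how it depends on dose.

The delay fits a stress response that takes days to alter protein expression and membrane trafficking. Similar viability argues against extra debris from dying cells, and Ponceau normalization means you are seeing more CD147 per unit of pelleted protein. That could reflect more CD147 per vesicle or a greater share of CD147-bearing vesicles.

Ultracentrifugation can also bring down protein aggregates, but to explain this result they would have to carry substantial CD147, and do so preferentially after irradiation. CD147 is a transmembrane protein that normally travels in membranes, and its shed soluble portion should largely stay in the supernatant. The likeliest aggregate here is BSA, which is the same in both media and contributes no CD147. With your clearing spins and wash, I would keep the vesicle interpretation.

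Blot matched cell lysates to see whether cellular CD147 rises too or is selectively exported. Count particles per viable cell and probe for CD81 or TSG101 to separate greater release from greater loading. Then run a dose series, say 0, 2, 4 and 8 Gy, with harvests beyond day three, to find the lowest detectable exposure and how long the signal lasts.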